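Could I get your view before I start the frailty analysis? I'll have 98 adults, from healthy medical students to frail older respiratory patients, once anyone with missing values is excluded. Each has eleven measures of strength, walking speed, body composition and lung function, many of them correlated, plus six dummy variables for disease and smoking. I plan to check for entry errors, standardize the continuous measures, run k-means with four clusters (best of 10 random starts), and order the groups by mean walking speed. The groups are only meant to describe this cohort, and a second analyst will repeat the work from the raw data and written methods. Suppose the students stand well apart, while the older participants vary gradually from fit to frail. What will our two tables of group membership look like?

The students should be easy, since almost any good solution will keep such a distinct group together. That probably leaves three clusters to divide the older participants, who offer no natural gaps. I wonder whether ten starts will bring you both to the same cuts. Along a continuum, shifting a few people across a boundary barely changes the within-cluster sum of squares, so there can be many nearly tied local optima. Ten starts should avoid a poor solution, but different seeds may well pick different good ones. Ordering by walking speed aligns the labels without fixing the membership.

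For an exact repeat, I'd use a thousand or so starts, check that the best solution recurs, and record the seed, software, row order and dummy coding. I'd also describe the older groups as bands along a gradient.

As planned, expect your tables to agree on the students and show similar fit-to-frail profiles, but quite possibly to place several borderline older participants in neighbouring groups, without either analyst having made a mistake.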